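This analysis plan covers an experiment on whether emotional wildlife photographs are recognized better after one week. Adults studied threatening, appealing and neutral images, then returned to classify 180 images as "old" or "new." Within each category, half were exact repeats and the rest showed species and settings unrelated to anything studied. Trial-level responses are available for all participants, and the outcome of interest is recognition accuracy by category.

We will calculate d′ = z(hit rate) − z(false-alarm rate) for each participant and category, adding 0.5 to each count and 1 to each total, and compare categories by repeated-measures ANOVA. A separately scored "similar" response would be needed if the test included altered versions of studied images, since rejecting those can reflect either noticing a change or failing to retrieve the original. Our unstudied images have no studied counterpart to retrieve. We will therefore count "new" responses to them as ordinary correct rejections.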